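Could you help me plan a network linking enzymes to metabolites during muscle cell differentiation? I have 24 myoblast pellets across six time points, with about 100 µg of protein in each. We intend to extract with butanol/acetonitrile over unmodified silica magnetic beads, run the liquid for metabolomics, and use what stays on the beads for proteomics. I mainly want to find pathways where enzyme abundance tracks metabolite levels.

Most people would digest the beads overnight with standard trypsin at room temperature, see few missed cleavages, and start correlating. That route can lose a fifth to a quarter of the identifiable proteins, and every undetected enzyme is a hole in your network. The cleavage score gives no warning because it ignores whatever stays on the beads. It can even be best in the shallowest digest. Build your plan around a short, hot digestion instead.

1. Give each pellet 420 µL of cold 3:1 n-butanol:acetonitrile and 80 µL of water containing 1 mg of beads. Choose 400 nm beads for better metabolite coverage.
2. After five minutes of cold sonication and five on ice, use the magnet and save the supernatant for metabolomics.
3. Take up the beads in 100 µL of rapid digestion buffer containing 5 mM TCEP and 20 mM chloroacetamide.
4. Add 10 µg of heat-stable rapid trypsin and mix for 40 minutes at 60 °C and 1,000 rpm. This is the crucial step, and regular trypsin is not a safe substitute. With 24 samples, you may prefer 4 µg for 60 minutes, which costs very little depth.
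5. Transfer the liquid, acidify with 50 µL of 2.5% trifluoroacetic acid, and desalt.
6. After acquisition, normalize both datasets, map consistently quantified enzymes and metabolites to pathways, and correlate their profiles. Treat undetected enzymes as unknown rather than unchanged.

Before committing the time course, try both digestions on spare cells, using about four equal-input replicates each. Let protein and peptide counts, sequence coverage and quantitative precision decide. This advice has a narrow experimental basis, applies to the protocol as a whole, and leaves 37 °C overnight digestion and other bead chemistries unsettled.

Methyl-tert-butyl ether extraction with a urea-dissolved pellet can go deeper still, but it adds handling, and its noisier metabolite measurements would weaken your correlations.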